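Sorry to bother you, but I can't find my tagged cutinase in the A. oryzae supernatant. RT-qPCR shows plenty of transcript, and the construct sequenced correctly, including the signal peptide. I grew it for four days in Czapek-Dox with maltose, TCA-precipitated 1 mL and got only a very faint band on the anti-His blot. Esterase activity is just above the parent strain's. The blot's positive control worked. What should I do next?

I'd change the medium first. Czapek-Dox supports modest growth and often poor secreted yields, and by day four proteases may have removed much of what was made. With activity also low, tag loss alone is unlikely to explain it.

Grow your strain and the parent in DPY (2% dextrin, 1% peptone, 0.5% yeast extract, 0.5% potassium dihydrogen phosphate and 0.05% magnesium sulfate heptahydrate), assuming your promoter is maltose inducible. Use about a million conidia per mL at 30 °C and 200 rpm, and sample on days one to four, recording pH. Assay fresh supernatant with p-nitrophenyl butyrate near pH 7.5, and blot both supernatant and mycelial extract.

If the signal peaks early and fades, proteolysis is likely, so harvest sooner, buffer near pH 6 and try 25 °C. If it stays with the mycelium, the enzyme is either stuck to the wall or retained inside. Activity released by washing with 0.1% Triton X-100 points to the wall, and gives you a way to recover it. Retention calls for cooler growth, then a glucoamylase carrier fusion with a Kex2 site. If activity rises but the blot stays faint, the tag is probably being clipped, so look for an extra Coomassie band around 20 to 25 kDa and consider moving the tag.

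Should yields remain low, screen ten or so independent transformants, ideally in a protease-deficient host.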